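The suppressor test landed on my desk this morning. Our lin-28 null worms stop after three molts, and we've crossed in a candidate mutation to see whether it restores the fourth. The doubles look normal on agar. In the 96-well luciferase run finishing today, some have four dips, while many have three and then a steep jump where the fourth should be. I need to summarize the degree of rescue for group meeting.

A quick tally would call the jumping animals unsuppressed and burst, and could be wrong on both counts. They may have entered a fourth molt and failed to shed the lining of the pharynx. That would mean the candidate restored the four-molt program in them too.

This reading has anatomical support from only one double mutant, so I have to confirm it in ours. Their good looks on agar don't help, because the problem can be specific to liquid. I must catch the assay plate before anyone discards it.

I'll retrieve both jumping and four-dip doubles, label slides by well, and examine heads and vulvas by differential interference contrast. I'm looking for old cuticle hanging from the mouth plug, perhaps with the pharynx partly dragged out. Bursting would show as tissue outside the vulva. Retained late embryos would argue against immediate death, although starvation could explain the retention without any primary vulval defect.

If the heads confirm it, I'll present partial suppression in liquid culture, with those animals attempting four molts and completing three.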